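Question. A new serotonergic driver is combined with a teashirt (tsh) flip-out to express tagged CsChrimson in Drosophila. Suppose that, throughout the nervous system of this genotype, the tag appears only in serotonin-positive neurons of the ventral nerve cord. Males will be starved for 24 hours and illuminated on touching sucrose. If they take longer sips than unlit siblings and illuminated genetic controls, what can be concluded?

Model answer. The design selects a region by a single marker. That misleads when the marker also admits other cells, whose effects are assigned to the target. With Trh-Gal4, the tsh flip-out can retain lateral subesophageal and posterior lateral protocerebral brain neurons, the former possibly sugar-responsive, so longer sips must be attributed to those cells and the cord jointly.

That error requires effector outside the cord. Here the effector's own tag, in the genotype being tested, shows none, and serotonin independently identifies the cells. The ordinary conclusion stands: activating these serotonergic cord neurons lengthens sucrose sips in starved males.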